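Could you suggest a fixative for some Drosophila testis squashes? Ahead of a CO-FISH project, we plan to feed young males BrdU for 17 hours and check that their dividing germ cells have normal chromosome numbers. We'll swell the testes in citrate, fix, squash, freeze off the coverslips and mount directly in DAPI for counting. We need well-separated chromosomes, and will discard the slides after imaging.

Squash fixatives are strongly acidic, so I first asked whether yours could alter the thing you're measuring. A reactive preparation can create molecular forms that are later taken for part of the sample. That misleads you only if the assay responds to those forms.

CO-FISH does respond, because its probes find whatever DNA is left single-stranded after digestion. The standard 45% acetic acid can produce signal without BrdU, probably by making breaks where exonuclease III can start, so that method needs 13% acid/4% formaldehyde.

These slides, however, will meet neither exonuclease nor probe. You're counting whole DAPI-stained chromosomes, and a nicked chromosome still counts as one. Use the usual 45% acetic acid/2.2% formaldehyde for four to five minutes, then squash, freeze and count as planned.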